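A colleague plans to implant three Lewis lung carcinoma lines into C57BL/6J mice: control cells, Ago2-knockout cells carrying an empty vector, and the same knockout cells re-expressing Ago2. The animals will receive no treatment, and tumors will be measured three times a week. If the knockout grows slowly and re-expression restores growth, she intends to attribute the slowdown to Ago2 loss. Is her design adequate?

Her design supports that conclusion. Rescue becomes insufficient when it is used to argue that an inhibitor shares a deletion's immune mechanism. In this tumor model, acriflavine passes rescue controls but, unlike deletion, reduces infiltration and works without adaptive immunity. Reports vary by lab, so anyone substituting a drug should check both properties locally.

Her mice receive no drug, however, and she asks only whether Ago2 loss causes the slowdown. Restoring the gene tests exactly that. She should run the three groups as planned.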